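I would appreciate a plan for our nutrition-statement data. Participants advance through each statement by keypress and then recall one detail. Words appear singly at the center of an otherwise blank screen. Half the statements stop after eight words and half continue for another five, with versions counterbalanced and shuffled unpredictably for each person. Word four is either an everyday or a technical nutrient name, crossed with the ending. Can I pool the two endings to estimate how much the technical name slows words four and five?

Yes, you can pool them. Unequal sentence lengths are a concern when readers can tell how much is coming, as when a row of masks shows the whole sentence or a group only ever receives long items. In moving-window experiments of that kind, longer sentences can speed up even the early, unchanged words by roughly a quarter.

Your screen shows only the current word, and the order is unpredictable. At words four and five, nobody can know which ending will follow, so that ending cannot influence those times. Both kinds of name also occur equally with each ending.

Apply your usual exclusions, standardize trial, and code everyday names as −0.5 and technical names as +0.5. At each position, fit log(RT) ~ name * trial + (1 | participant) + (1 | item), with supported random slopes. Convert the name coefficient b using 100 × (exp(b) − 1), and report its interval. As in any word comparison, the estimate includes differences in letter count and frequency unless you have matched or modeled them.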